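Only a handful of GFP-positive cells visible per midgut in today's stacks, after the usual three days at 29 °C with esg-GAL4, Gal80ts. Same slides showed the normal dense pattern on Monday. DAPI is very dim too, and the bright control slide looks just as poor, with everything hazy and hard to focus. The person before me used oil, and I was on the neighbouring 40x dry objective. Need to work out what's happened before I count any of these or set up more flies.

My best bet is oil on the front of the 40x dry objective, picked up from the stage or a slide, or as the turret swung round. Dim DAPI and a hazy control put the fault in the imaging, and these slides were fine on Monday, so the induction worked. I'm probably seeing only the brightest GFP cells.

The quickest check is to view a clean control slide with a 10x or 20x dry objective that hasn't touched oil. If that's crisp, I'll inspect the 40x front lens under angled light for a smear. I'll check my coverslips too, since oil there also blurs the image and would contaminate the lens again.

Following the facility's procedure, I'll blot off the oil with lens tissue, then wipe gently with fresh tissue moistened with the approved cleaner, using each piece once. It may take several passes. The coverslips can be cleaned with a little ethanol, taking care not to press on the guts or soften the sealant. Then I'll reimage the control at Monday's settings.

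If only the 40x is still poor, I'll check that any correction collar is set for my coverslips, normally 0.17 mm. Failing that, oil may have seeped inside, which is a job for the facility manager, and I can use the 20x or an oil objective meanwhile. If every objective is poor, I'll make sure the coverslip faces the lens, reload Monday's configuration from a saved image, and look for a partly inserted slider or prism. Trying the slides on another microscope would settle any remaining doubt about them.

I won't count today's stacks, because missing the faint cells would bias the numbers, and there's no need for more flies. The slides can wait in the dark at 4 °C until I can reimage the whole comparison with one objective and the same settings. I'll also tell the manager so the next user doesn't lose a session.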